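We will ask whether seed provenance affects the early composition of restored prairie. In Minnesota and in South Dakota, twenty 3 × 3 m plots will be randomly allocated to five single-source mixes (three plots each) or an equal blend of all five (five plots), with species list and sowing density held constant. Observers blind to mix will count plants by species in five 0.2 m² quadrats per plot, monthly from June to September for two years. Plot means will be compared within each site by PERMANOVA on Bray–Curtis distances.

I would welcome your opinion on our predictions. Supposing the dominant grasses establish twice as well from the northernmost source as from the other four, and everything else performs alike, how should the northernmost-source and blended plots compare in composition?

Let's start with what goes into the blend. Only a fifth of its dominant grass seed is northern, so if ordinary establishment is 1, the northern plots get 2 and the blend gets 0.8 × 1 + 0.2 × 2 = 1.2. Our quadrats total 1 m² per plot, and for illustration we can suppose an ordinary source yields 50 dominant grass plants and 50 others there. Northern plots then have 100 and 50, and blends have 60 and 50.

Could crowding erase that gap? At roughly 150 plants per square metre, each seedling has about 65 cm², so we are unlikely to run out of room early on. Thinning may narrow the difference in year two. Nor should the northern fifth take over the blend's counts, since these perennials will recruit little from their own seed that soon.

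We might also worry that, with three plots against five, PERMANOVA will mistake unequal spread for a shift. False positives arise mainly when the smaller group is much more variable. Here the northern plots have higher counts, which should slightly reduce their relative sampling noise, and we have stipulated a real shift anyway. Spread is worth plotting, but it doesn't alter the prediction.

Detection is tighter. The Bray–Curtis distance between our expected compositions is 40/260, or about 0.15, while counting noise alone might separate replicate plots by roughly 0.2. Three against five also allows only 56 arrangements, so the smallest pairwise p is about 0.018, and a real difference could miss significance.

At both sites, then, we should expect northern plots to be more grass-dominated, with about 1.7 times the blend's dominant grass count and similar numbers of everything else. In our example that is 67% dominant grasses against 55%. The blends should sit much nearer the other four sources, at 50%, shifted only about a fifth of the way towards the northern plots in grass count.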